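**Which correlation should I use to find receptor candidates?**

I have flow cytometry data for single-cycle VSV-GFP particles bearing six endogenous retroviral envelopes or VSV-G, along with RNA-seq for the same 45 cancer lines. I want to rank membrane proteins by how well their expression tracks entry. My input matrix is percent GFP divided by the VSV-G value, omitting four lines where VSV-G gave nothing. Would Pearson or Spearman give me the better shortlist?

**Best answer**

Rebuild the matrix without the VSV-G filter or denominator before you correlate anything. A line can resist VSV-G entry while readily admitting another envelope, so your four omitted lines may include informative positives. Among the others, a tenfold weakness in VSV-G entry raises all six ratios tenfold. Your shortlist could then favour genes associated with resistance to VSV-G. Spearman cannot rescue this, because the ranks change too.

1. Fill in every combination of line and envelope, using equal cell numbers and stocks known to work. If your envelopes cover few receptors, add a broad control with a receptor different from VSV-G's.
2. Derive a cutoff for each line from replicate wells of envelope-free particles at a matching dose.
3. Revisit negatives at around 72 hours. Rerun saturated samples with a tenth of the dose, going lower if necessary.
4. Include a line whenever anything repeatedly clears its cutoff. One of your six test envelopes is enough, because it carries the same core. That line's other negatives then point to entry blocks, which is just the contrast a receptor search needs. Check solitary positives with a blocking antibody or knockdown of a known receptor.
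5. List lines where nothing works as unresolved, and do not code them as lacking a receptor. Only an independent entry assay can place their block.
6. From the GFP-positive fraction p, compute m = −ln(1 − p) and T = (m − m_background)/v, with v the volume of stock added.
7. Correlate expression with log10(T_line/T_reference), one envelope at a time, using the same stock on a fixed susceptible reference. Carry nondetections as upper bounds, preferably with a rank method that handles censored values.

The formula has not been validated, and the evidence for VSV-G-specific blocks is sparse and indirect. Scores also still reflect support for the core, so test your leading genes by knockdown.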